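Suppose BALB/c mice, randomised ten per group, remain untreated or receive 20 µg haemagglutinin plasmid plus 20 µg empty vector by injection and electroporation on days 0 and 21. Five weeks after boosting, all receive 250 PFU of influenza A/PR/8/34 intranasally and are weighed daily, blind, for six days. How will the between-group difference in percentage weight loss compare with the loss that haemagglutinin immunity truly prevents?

Let's imagine that we get a clean separation between the weight curves, yet have misjudged what haemagglutinin immunity contributes. Where could that happen? The untreated mice received neither DNA nor electric pulses, so they cannot reveal protection caused by the procedure itself. Plasmid DNA triggers innate sensors, and electroporation inflames tissue.

Now we put that on a timeline. The last injection is on day 21 and the challenge is on day 56. The interferon and inflammatory responses largely subside over days to a couple of weeks, and are centred on the injection site. To distort our answer, they would have to remain strong enough in the lung, five weeks later, to blunt a virulent, mouse-adapted infection. Lasting innate training is conceivable, but substantial protection from 40 µg of locally delivered DNA is unlikely. Meanwhile, boosted antibody against a matched haemagglutinin should be well established. An empty-vector group would measure the non-specific contribution, and we would expect it to track the untreated group.

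We could also underestimate protection if the sickest controls reached their humane endpoint and dropped out of the average. Stopping at six days limits this mainly to the last measurements, and any removals would be obvious. If they occur, we compare the groups through the last complete day.

So we expect the between-group difference to approximate closely the weight loss that haemagglutinin immunity truly prevents over those six days. Untreated mice should lose substantial weight and vaccinated mice much less, with no appreciable inflation from non-specific stimulation.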